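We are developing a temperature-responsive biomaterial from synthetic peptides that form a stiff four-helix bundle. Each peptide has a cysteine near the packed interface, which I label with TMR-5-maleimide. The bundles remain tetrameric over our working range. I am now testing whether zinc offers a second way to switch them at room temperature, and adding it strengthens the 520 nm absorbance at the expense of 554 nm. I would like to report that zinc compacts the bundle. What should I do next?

Establish the direction first. Your dyes have very short attachments, so a slackening bundle could free them to stack, strengthening that band without compaction. Precedent is slim, so assign the band only after testing known tight and loose forms.

Assemble batches containing 5% and 50% labeled peptide, then titrate zinc at fixed temperature, recording anisotropy and lifetime. Transfer between nearby dyes depolarizes their light. Falling anisotropy in the 50% batch therefore supports compaction, and rising anisotropy supports expansion. Either conclusion requires steady anisotropy in the 5% batch and matching lifetimes throughout.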